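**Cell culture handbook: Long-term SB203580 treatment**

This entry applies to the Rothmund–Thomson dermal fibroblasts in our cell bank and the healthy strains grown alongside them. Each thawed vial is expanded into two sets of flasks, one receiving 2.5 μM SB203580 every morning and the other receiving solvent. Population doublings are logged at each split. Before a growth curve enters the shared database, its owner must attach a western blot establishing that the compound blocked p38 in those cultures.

Base this record on loss of the upper band on a total MK2 blot. Do not substitute the customary phospho-HSP27 (Ser82) test. That signal can drop in healthy fibroblasts yet hold steady in Rothmund–Thomson cells whose p38 is blocked, causing you to reject a good experiment.

1. **Collect a solvent and drug pair from every strain while it is young and dividing.** One strain cannot vouch for another, and senescence may increase or decrease p38 activation.
2. **Prepare reference samples.** Anisomycin at 30 μM for 45 minutes shows where activated MK2 migrates. A phosphatase-treated aliquot distinguishes that form, which collapses, from an isoform, which does not.
3. **Run the gel to spread out the 45–50 kDa range.** The two forms lie close together. Choose a distant loading control, such as vinculin, so that it cannot obscure them.
4. **Probe for total MK2 first.** Because p38 phosphorylates MK2 directly and slows its migration, the shift reports p38 activity. Skip phospho-p38, which can increase even while the drug prevents catalysis.
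5. **Require a doublet in the solvent lane.** Otherwise, enter "inconclusive," because there was no activated band to lose.
6. **Pass the culture if the drug lane lacks the upper band and retains the lower.** You may log upper/(upper + lower) intensity, but there is no validated passing value. A surviving upper band calls for a check of the compound and feeding records.
7. **Add phosphorylated and total HSP27 if material permits.** Accept this readout for a strain only after it has tracked MK2 under the same dosing schedule. Never increase the dose to erase it once the MK2 shift is gone, since another kinase is probably responsible.

Support for the HSP27 discrepancy is limited and qualitative. Its cause is unknown, so do not assume that it results from RECQL4 loss or extends to other disorders.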